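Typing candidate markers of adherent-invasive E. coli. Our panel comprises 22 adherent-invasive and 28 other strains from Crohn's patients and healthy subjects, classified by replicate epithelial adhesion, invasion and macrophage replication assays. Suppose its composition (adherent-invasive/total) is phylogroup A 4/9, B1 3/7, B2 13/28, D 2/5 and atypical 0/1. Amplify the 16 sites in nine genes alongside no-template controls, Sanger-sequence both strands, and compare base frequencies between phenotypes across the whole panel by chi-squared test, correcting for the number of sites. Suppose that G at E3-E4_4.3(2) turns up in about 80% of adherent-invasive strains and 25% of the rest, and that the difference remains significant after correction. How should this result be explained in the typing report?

Your traces report which base is present in the amplified DNA, so a frequency difference could come from a link to the phenotype or from anything else unevenly distributed between the groups. The obvious candidate in E. coli is ancestry, since G might simply mark a phylogroup rich in adherent-invasive strains.

That requires the phylogroups to differ substantially in phenotype frequency, and yours barely do. Adherent-invasive strains make up 44% of A, 43% of B1, 46% of B2 and 40% of D. If G only marked B2, it would appear in 13 of 22 adherent-invasive strains and 15 of 28 others, or 59% against 54%. Even the most favourable combination of whole phylogroups gives a gap of only about six percentage points, whereas you have about 55. Phylogroup pooling cannot explain that, and a stratified analysis should give much the same result.

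A second possibility is that the calls reflect contamination or co-amplified gene copies. Clean blanks and unambiguous peaks on both strands would leave little reason to suspect either, and contamination would have to favour one phenotype heavily to create this difference. Nothing you describe suggests that.

I would report G at E3-E4_4.3(2) as associated with the adherent-invasive phenotype in this panel, significant after correction and not explained by phylogroup composition. The figures correspond to roughly 18 of 22 versus 7 of 28 strains, giving an odds ratio near 13, sensitivity of about 80% and specificity of about 75%. Include the phylogroup breakdown to show the balance. Describe it as a candidate marker, since the association does not distinguish a causal base from one inherited alongside the responsible variant, and its predictive performance in other collections remains to be established.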